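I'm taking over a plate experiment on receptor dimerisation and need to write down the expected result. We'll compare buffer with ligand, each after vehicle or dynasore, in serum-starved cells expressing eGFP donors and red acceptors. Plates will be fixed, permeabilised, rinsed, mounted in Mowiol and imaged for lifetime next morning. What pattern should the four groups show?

On biology alone, I'd predict about 2.0 ns at rest and 1.8 ns with ligand. But that assumes our intervention changes the receptors without changing the specimen's optics. When something else absorbs or emits at the working wavelengths, its behaviour is ascribed to the reporter. In running mice, fluorescence seen through the skull can rise with no calcium signal behind it, possibly because light-absorbing blood is squeezed from overlying vessels.

Half my wells get dynasore, which interferes by emitting. Its green and red fluorescence can stay through fixation, even with borohydride, and seep throughout the Mowiol. Both drug groups might therefore sit near 0.7 ns, with the ligand response buried. I could mistake that for massive ligand-independent dimerisation. The size is uncertain, since the evidence comes from one set of conditions.

Before committing plates, I'll find out how much light the drug leaves. Empty wells, untransfected cells and donor-only cells will get dynasore or vehicle, full processing and the same overnight wait. I'll view both channels without background subtraction. Unless the bias is well under 0.2 ns, I'll switch to knockdown, because a treated donor reference can't dependably remove a contribution that varies with cell brightness. I'll also record acceptor anisotropy, expecting a fall for dimers and a rise for immobilised drug.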